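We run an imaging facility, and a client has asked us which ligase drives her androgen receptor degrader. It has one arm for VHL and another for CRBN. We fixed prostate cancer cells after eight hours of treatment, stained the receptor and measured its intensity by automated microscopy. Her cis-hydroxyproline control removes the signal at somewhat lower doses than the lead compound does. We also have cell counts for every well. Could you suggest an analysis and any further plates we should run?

Your most useful next plate keeps her lead compound constant and varies the cells. Microscopy shows how much receptor remains, but not how much drug was inside. The cis control may reach a higher internal concentration and win through CRBN alone, even if VHL does much of the lead's work. No reanalysis of the existing images can separate those effects.

First, seed matched parental, VHL-null and CRBN-null cells and titrate the lead across them. Include independent clones so that one unusual clone cannot inflate the answer. Failing that, block each ligase beforehand with 20 µM VH298 or pomalidomide, and prove the block with an appropriate one-ligase degrader.

Second, fix plates at several times. Normalize background-subtracted intensity to vehicle and fit F(t) = 1 − Dmax × (1 − exp(−λt)) dose by dose. The rate λ levels off with concentration at λmax, once hook-effect doses are removed. If the two null lines' values total the parental value, their relative sizes estimate the division of labor. Compare potency too, since VHL could improve either measure.

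Third, dose the VHL-null cells with both compounds. A fair control will track the lead there. One that still wins has a benefit independent of VHL.

Fourth, arrange a CRBN tracer assay in live cells and lysate, with live readings flanking eight hours. Work out IC50(live)/IC50(lysed) for each compound. If lysate binding is alike and the control's quotient is lower, it is probably more available inside cells. Support for this behavior is sparse, so don't presume its size or direction.

Fifth, add wells that should show no degradation: the cis control in CRBN-null cells, an N-methyl glutarimide version in VHL-null cells, and a version with both arms disabled in every line.

Keep the cell counts for quality control only, because inhibiting the receptor can suppress growth without degrading it.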